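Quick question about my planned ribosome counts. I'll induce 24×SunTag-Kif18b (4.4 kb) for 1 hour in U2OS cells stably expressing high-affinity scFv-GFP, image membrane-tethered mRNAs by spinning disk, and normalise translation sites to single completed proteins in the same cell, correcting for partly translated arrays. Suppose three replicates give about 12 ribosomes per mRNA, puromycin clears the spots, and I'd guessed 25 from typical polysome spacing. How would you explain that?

Twelve ribosomes over 4.4 kb is one per 370 nucleotides or so, whereas 25 would be one per 180. Both are plausible, since loading varies widely between transcripts. Puromycin clearance says the spots are nascent chains, and you've already corrected for incomplete arrays.

Could the antibody lag behind synthesis, making nascent chains dimmer than your completed standards? At roughly 3 to 5 codons per second, a ribosome spends about 5 to 8 minutes on this message, so losing half the signal would need a labelling delay of a few minutes. The scFv-GFP is already made and fluorescent, and at ordinary expression levels it should bind within seconds to tens of seconds. The short induction also limits depletion of the free pool. That would only miss the newest epitopes, far short of a twofold loss.

Ribosome number is initiation rate multiplied by transit time, so 12 implies roughly 1.5 to 2.5 initiations per minute, which is quite ordinary. I'd take about 12 as real: your reporter initiates less often, relative to elongation, than your generic spacing assumed.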